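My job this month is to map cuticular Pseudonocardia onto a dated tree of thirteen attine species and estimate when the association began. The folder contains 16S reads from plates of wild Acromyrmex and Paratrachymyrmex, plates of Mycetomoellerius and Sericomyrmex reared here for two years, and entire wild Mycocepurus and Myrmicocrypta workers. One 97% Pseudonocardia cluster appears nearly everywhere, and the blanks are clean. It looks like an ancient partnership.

The deep origin rests on my weakest records. Early-diverging attines can house Pseudonocardia internally, and gut and cuticular forms share a 97% cluster, so the entire workers tell me nothing about location. The reared ants may have been colonized here, which blanks cannot reveal. Acromyrmex keeps its native strains for years, but I cannot extend that to other genera. Together these errors could add tens of millions of years.

I will code every species with only reared or whole-body records as unknown. Then I will request callows and foragers preserved at several nests per species, and sequence their plates and guts separately without culturing.

Cuticular Pseudonocardia, gut Pseudonocardia and cuticular Actinobacteria each get a column. Consistently positive wild plates, judged against blanks and known carriers, earn a cuticular presence. Well-sampled negative plates earn an absence for that population, with any captive positive reported as probable laboratory acquisition.

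Finally, I will reconstruct the origin under loose and strict criteria, with rarefied and unrarefied counts, and with sporadic carriers coded both ways.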